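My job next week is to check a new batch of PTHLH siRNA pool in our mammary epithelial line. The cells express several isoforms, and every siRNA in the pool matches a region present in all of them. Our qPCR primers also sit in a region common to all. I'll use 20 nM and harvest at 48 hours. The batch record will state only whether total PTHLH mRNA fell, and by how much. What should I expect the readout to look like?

The signal will come from every PTHLH transcript carrying the primer sites, which here means all of them. Their cDNAs feed one amplification curve, so its threshold cycle reflects their sum. If the pool works, there will be less template and the curve will cross later.

Could that sum hide anything I need? In cells like ours, an siRNA aimed at one PTHLH isoform can nudge the others up or down. If I were naming an isoform in my conclusion, I'd have to measure each one. But this pool targets them all, the assay reads a shared region, and the record claims only a change in the total. However the surviving mRNA is divided among isoforms, the total is the number I want. One PTHLH assay is enough.

I'll set up the pool, a non-targeting control at the same 20 nM, and a mock transfection, and repeat that independently three times. At 48 hours I'll extract RNA, remove genomic DNA and reverse-transcribe equal amounts. Then I'll run the shared assay and a stable reference gene in technical triplicate, with no-template and no-reverse-transcriptase wells.

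After confirming that both assays amplify with close to perfect doubling, I'll average the technical replicates and subtract the reference Ct from the PTHLH Ct. Subtracting the non-targeting value from the pool value gives ΔΔCt, and the fraction left is 2^(−ΔΔCt). I'll calculate it for each transfection.

I can't predict the batch's potency, but I know how to read it. A one-cycle delay would mean about half remains, and three cycles about an eighth. Mock and non-targeting samples should lie close together, and I'll investigate if they don't.

If the pool consistently lowers the signal beyond control variation, I'll record that total PTHLH mRNA fell, give the size and spread, and finish the check there.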